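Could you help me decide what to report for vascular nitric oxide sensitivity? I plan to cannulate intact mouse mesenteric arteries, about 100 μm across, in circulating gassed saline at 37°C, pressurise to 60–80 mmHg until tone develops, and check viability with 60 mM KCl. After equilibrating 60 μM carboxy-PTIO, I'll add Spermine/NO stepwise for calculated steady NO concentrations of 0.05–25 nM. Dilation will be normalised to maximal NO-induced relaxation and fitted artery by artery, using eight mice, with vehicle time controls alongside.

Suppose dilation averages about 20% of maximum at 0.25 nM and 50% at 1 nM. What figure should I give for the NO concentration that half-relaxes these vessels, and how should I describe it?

The donor and scavenger calculation describes a well-mixed solution, where NO release balances removal. Applying it to tissue assumes that the responding cells lie close to that solution and consume little NO along the way. With 60 μM carboxy-PTIO, NO survives for roughly a second and diffuses roughly 50 μm. Thick tissue could develop steep gradients, but this artery has a wall only about 10–20 μm thick and no blood in its lumen. NO crosses that distance in roughly a tenth of a second or less, so a several-fold loss is unlikely.

The calculation also assumes no important second source, whereas intact endothelium makes NO. The bath scavenger cannot intercept all of it over such short distances. However, basal production without luminal flow should be modest, and its effect is already included in the starting tone. To distort the curve substantially, it would have to approach the nanomolar range or change appreciably during dosing. Developed tone and stable time controls would argue against both.

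Finally, the scavenger must remain in excess. Holding 1 nM NO consumes roughly 0.06 μM per minute, which is negligible. Depletion matters only during prolonged top doses, where relaxation is already nearly maximal.

The figure to report is an EC50 of about 1 nM, given as the geometric mean of the individual fits with its confidence interval. The 20% response at 0.25 nM agrees with this and a Hill slope near one. It should be described as the calculated bath NO concentration producing half-maximal NO-induced dilation in pressurised, endothelium-intact arteries, with the rate constants used stated.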